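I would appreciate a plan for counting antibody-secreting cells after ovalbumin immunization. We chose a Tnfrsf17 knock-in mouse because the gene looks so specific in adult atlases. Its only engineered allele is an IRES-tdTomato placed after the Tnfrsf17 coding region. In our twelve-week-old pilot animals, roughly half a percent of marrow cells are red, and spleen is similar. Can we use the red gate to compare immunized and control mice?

Gate all the red cells first and confirm that they are CD138+TACI+. If they are, go ahead with your comparison.

Adult specificity misleads at this locus when it drives constitutive Cre. The gene is briefly transcribed in 4- to 8-cell embryos, and recombination that early passes to the whole body, which is why Cre drivers need a stage-by-stage embryonic check. Your mice make tdTomato directly from the locus and carry no recombinase. Any embryonic fluorescent protein vanished long ago, so red means recent expression and you can skip the embryo data.

Set the gate on live singlets using a wild-type mouse, keep it fixed across groups, and report both frequencies and absolute counts. Break the results down by isotype, since the signal climbs with maturity in IgM and IgG cells but starts high in IgA plasmablasts. Record total CD138+TACI+ cells too, so that dim early plasmablasts are counted. Use fresh marrow as your positive control, because cultured plasmablasts barely fluoresce, and avoid calling cells long-lived on color alone.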